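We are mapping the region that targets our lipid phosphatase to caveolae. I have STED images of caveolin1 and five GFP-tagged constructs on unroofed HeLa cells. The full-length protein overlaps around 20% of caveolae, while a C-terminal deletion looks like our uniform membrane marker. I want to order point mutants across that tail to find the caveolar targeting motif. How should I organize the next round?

Going straight to point mutants could lead you to name a clathrin-targeting motif as a caveolar one. Clathrin coats are common neighbors of caveolae, and protein on their edges can produce 20% overlap. Deleting a coat-binding tail would then cause exactly the loss you describe. Neither your membrane marker nor scrambled coordinates would reveal the mistake.

First reimage the full-length protein and the deletion with GFP, caveolin1, and clathrin labeled on each coverslip. Include cavin1 and dynamin2 samples to show how caveolar and clathrin-associated proteins score on your microscope.

For every caveola, record its distance from the nearest clathrin edge and whether above-background GFP lies within about 75 nm of its center. Check the coats and their rims for GFP too. Compare caveolae inside and beyond 100–150 nm, and move that boundary, since it has not been validated.

Order the mutants for caveolar mapping if the full-length protein exceeds chance and dynamin2 at distant caveolae and the deletion loses that signal. If the difference appears only beside clathrin, resolve the location by correlative platinum replica electron microscopy first.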